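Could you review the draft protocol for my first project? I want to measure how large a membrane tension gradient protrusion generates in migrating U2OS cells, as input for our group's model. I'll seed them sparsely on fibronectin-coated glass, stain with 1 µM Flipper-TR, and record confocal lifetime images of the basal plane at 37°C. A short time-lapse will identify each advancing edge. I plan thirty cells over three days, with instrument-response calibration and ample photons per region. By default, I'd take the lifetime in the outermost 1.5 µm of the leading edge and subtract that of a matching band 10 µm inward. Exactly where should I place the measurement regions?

The quantity needed for the model is the tension gradient caused by protrusion, whereas the default subtraction gives the lifetime difference between an edge and the interior. These correspond only if an edge that is not protruding would give a difference near zero.

Photon noise and instrument response are covered by the protocol, and subtracting within each cell removes most day-to-day offsets. The time-lapse establishes which edges are advancing. Geometry is harder to dismiss. A lamellipodium is roughly 100 to 200 nm thick, well below confocal axial resolution, so the outer band includes both the upper and lower membranes. Ten micrometres inward, the signal is weighted more toward the adherent membrane and may include internalized dye. Flipper-TR also reports lipid packing, which varies with composition as well as tension. Thirty cells could therefore give a highly reproducible difference that is equally present at stationary edges, and the model would attribute all of it to protrusion. Moving the inner band cannot resolve this.

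The existing images can supply the missing comparison, because sparse U2OS cells usually have both advancing and paused stretches of edge. A paused, flat stretch shares much of the advancing edge's geometry, whereas a retracting tail or a concave edge along a stress fibre has different mechanics. Subtracting the paused edge's gradient removes the shared contribution, although protrusion-related lipid sorting could remain, and conversion to tension units still requires a calibration appropriate to these cells.

The default placement alone thus carries a substantial risk of mistaking a general edge effect for an effect of protrusion. Each cell should have four regions: the outer 1.5 µm and a matching band 10 µm inward at an advancing edge, and the same pair at a flat, stationary edge, all chosen from the time-lapse before lifetimes are viewed. The advancing difference minus the stationary difference is then the protrusion-associated lifetime gradient to report.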